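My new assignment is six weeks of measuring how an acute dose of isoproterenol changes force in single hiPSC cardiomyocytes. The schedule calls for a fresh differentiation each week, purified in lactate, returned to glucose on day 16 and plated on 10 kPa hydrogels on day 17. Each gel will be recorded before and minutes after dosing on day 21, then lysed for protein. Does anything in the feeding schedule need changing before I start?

If I saw "six weeks" and rewrote the feeding schedule, I'd be confusing the length of my project with the age of my cells.

The concern I have in mind applies when single, lactate-purified cardiomyocytes stay on gels for weeks. Back in glucose, they can look larger and stronger around day 20 and then lose force and drop out ahead of cells maintained in glucose-free lactate. Labs disagree on that outcome, so for a day 40 endpoint I would run both media all the way out in our own cells.

Here, though, every gel is lysed on day 21. Both recordings fall within one session on a soft gel, and the batch in week six will be just as young as the batch in week one. Nothing has to hold its force for another three weeks. Continuing lactate could just leave me with somewhat smaller, weaker cells on the day I need them.

I'll pace consistently, include vehicle controls and express each response relative to that cell's baseline. The return to glucose stays as written.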